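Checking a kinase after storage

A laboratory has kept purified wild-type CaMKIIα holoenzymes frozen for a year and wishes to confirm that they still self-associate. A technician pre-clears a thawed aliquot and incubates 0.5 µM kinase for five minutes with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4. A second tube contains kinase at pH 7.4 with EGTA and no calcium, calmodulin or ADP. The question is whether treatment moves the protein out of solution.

Spin equal volumes of the two reactions at the customary 16,000 × g, using 30 min at 4 °C for both. Remove each supernatant carefully and run matching proportions of pellet and supernatant on a gel. Calculate the pelleted fraction as P/(P + S), where P and S are the respective band intensities. Report both fractions and their ratio. A reproducible rise with treatment shows that the stored kinase still clusters.

The choice of force depends on the isoform. With purified CaMKIIβ, this spin can give a false negative, because its clusters sediment slowly, probably owing to smaller size or looser packing. Work on β therefore calls for pre-clearing at 100,000 × g for 45 min and collecting clusters at that force for 30 min.

The protein here is α, whose clusters pellet readily in a microcentrifuge while its free holoenzymes stay dissolved. The ordinary assay spin is sufficient. If no increase appears, check the buffer pH and reagents, and test a fresh α preparation alongside the stored one.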